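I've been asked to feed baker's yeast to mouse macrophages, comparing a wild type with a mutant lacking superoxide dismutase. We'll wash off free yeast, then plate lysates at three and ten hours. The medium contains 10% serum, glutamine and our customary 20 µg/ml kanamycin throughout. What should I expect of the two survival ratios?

I'll be counting live passengers in cells that sit in an antimicrobial for hours. Cells sip their medium, so a drug outside may end up acting inside. That is probably why this much kanamycin can depress bacterial counts in macrophages and make the more sensitive of two strains seem a poorer survivor. With bacteria, I would kill briefly, wash, go drug-free and plate the supernatants.

But the artifact needs a passenger that the drug can hurt. Kanamycin targets bacterial ribosomes, and yeast grows happily in far more than this.

I therefore expect the mutant to do worse if superoxide is an important stress in these cells, and otherwise to be closer to the wild type. I'll keep our customary medium and divide each strain's ten-hour count by its three-hour count.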